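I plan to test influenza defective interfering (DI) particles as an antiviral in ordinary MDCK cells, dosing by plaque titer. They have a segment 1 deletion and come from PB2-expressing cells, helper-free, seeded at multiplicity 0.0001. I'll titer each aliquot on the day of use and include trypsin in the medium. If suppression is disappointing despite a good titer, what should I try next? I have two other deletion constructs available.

Spoilage in the freezer is the obvious suspect, but a good titer on the day argues against it. Look instead at whether the thing you count has to contain the thing that acts. When it doesn't, the count overstates the useful dose. In gene repair, a reporter with its own promoter can mark plenty of cells that make almost no corrective protein, possibly because one promoter silences the other.

Your plaques are such a reporter, and the DI segment is the cargo. You could abandon a good construct because too little of it reached the cells.

Examine the batch before changing constructs. The producer line supplies PB2, so particles can grow without the segment. Very low multiplicity can yield normal titers with much less DI RNA and over tenfold weaker suppression, probably because those particles multiply. Obtain a batch seeded at 0.01, as a starting point. For both, divide deletion-junction copies by the mean of segments 5 and 8, in replicate. If this explanation holds, the references should agree while your original batch shows the lower ratio. Then compare suppression at a challenge multiplicity of 0.01, counting plaques on non-complementing cells, and keep the more protective batch.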